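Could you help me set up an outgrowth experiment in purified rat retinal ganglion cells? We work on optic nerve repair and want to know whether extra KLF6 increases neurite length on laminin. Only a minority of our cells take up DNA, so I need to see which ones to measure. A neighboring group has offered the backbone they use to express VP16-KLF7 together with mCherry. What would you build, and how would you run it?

I would build an untagged KLF6 plasmid and identify the cells with a second, fluorescent plasmid. Check whether your neighbors' backbone joins its two proteins through a 2A peptide. That suits VP16-KLF7, but close relatives need not share a tolerance, and KLF6-2A-mCherry may keep only about a third of the normal growth effect. Such a remnant is easily mistaken for noise.

Start by placing wildtype KLF6 behind a CMV promoter, ending at its own stop codon. It needs no VP16 domain. Put EBFP into the same vector as your inert comparison.

Next, combine one part EGFP plasmid with four parts KLF6 or EBFP plasmid, giving both groups the same amount of DNA. Expect roughly nine in ten green cells or more to express both, so imperfect labeling costs far less than the linker might. Verify this by staining for KLF6, and change the proportions if many green cells show no increase.

Include animals about a week old. In cortical cultures, that age has lower baseline growth and shows the benefit more clearly than younger tissue does, though you will need to confirm a suitable age for retina.

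Fix after two to three days and trace βIII-tubulin in at least 200 EGFP-positive neurons for each condition. Repeat with at least three litters, and do the statistics on culture means.

My caution rests on limited cortical evidence, and the mechanism is unknown. I can't say whether an IRES or a reporter-first design would do better. Should you need a single plasmid, add it as a third group and use the mean lengths to compute (linked − control)/(untagged − control). Accept it only if the answer is close to one, however good its fluorescence or western blot looks. If a tagged version ever shows nothing, repeat with untagged KLF6 before deciding that ganglion cells are unresponsive.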